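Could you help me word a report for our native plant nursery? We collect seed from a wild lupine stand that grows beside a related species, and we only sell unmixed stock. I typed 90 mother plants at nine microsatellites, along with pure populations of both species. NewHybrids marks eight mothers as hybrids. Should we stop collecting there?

A report written now could condemn a stand that contains no hybrids. Allele lengths can coincide between species, and panels this small may misclassify around one pure plant in ten, though that rate is poorly established.

Measure yours by simulating pure plants from the references and running them with unchanged settings. If a fraction f gets flagged, expect 90 × f false alarms. Unless eight is clearly higher, crossing remains unproven. See whether the same mothers are flagged by Structure at K = 2, in subsets, and with references removed. Seek genome-wide SNP confirmation before abandoning the site.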